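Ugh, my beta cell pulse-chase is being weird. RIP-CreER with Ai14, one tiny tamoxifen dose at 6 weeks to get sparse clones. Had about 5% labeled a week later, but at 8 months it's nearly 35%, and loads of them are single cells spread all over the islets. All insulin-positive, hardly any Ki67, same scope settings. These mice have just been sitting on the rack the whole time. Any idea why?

This is most likely tamoxifen-independent recombination. RIP-CreER is known to leak, and Ai14 recombines very easily, so newly labeled cells accumulate for months. Division would give clusters, and wouldn't raise the fraction unless labeled cells outgrew their neighbors. Lingering tamoxifen can add labeling for a few weeks, but probably little after a tiny dose.

- To check, section uninjected, age-matched mice of the same genotype, housed separately. A spare old breeder would do. Around 30% labeling would settle it.
- If those are clean, compare one and four weeks after dosing to test for lingering tamoxifen.
- Next time, try a less sensitive reporter such as Confetti, with oil-only controls at every time point.

I wouldn't score this cohort as clones, since you can't date the labeling.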